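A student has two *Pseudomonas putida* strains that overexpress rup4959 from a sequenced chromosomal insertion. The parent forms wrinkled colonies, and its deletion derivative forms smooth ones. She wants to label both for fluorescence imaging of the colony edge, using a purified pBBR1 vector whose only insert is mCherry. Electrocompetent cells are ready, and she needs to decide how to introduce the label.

Electroporate the vector and select transformants as usual. This follows from how the colonies acquire their shape. Extra cyclase raises c-di-GMP, which drives wrinkling, so a delivery step that damages the cyclase gene can produce false smoothness. Such damage is a concern when rup4959 travels on a pBBR1 plasmid, because electroporation has reportedly rearranged those constructs, and mating is then preferred.

Here rup4959 already sits in the chromosome, and the incoming DNA is an ordinary reporter plasmid. It contains no cyclase to lose. Pick resistant, fluorescent colonies and proceed with imaging.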